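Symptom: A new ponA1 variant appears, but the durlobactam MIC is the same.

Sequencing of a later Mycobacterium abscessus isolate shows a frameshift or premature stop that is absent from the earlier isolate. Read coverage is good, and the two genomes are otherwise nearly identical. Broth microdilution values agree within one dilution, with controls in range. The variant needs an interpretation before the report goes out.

The usual response is to repeat the microdilution and call the variant neutral, but broth can conceal this very resistance. PonA1 is a drug target whose loss can push the agar MIC up more than sixteenfold while the liquid result barely moves. Extra replicates reproduce the same blind spot.

**Fix:** Suspect resistance and retest on solid medium. Set up 7H10 agar with durlobactam in doubling steps from 1 to 128 mg/L or higher, plus wells without drug. Apply 15 µL of each isolate and a susceptible reference at OD600 0.05. After five days at a locally validated temperature, such as 37 °C, record the lowest concentration with no visible growth. If the later isolate reads at least four times higher than the earlier one in independent runs, report reduced susceptibility.

**Interim wording:** "Resistance is not excluded by the broth result. PonA1 loss confers high-level resistance on agar in laboratory strains."

**Caution:** The reason for the discrepancy is unknown, as is its clinical effect. Mueller-Hinton broth has not been evaluated for it.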